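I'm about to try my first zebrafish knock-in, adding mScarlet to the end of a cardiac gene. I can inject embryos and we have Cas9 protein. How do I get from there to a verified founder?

I'd inject Cas9 RNP with a short-arm PCR donor, raise embryos with red hearts, and identify founders by outcrossing. Allow four to six months.

Start by sequencing around the stop codon in your breeding fish, because polymorphisms spoil guides and arms. Test three guides cutting within about 20 bp of the stop, and keep the closest that gives roughly 70% indels or better.

- Build the donor with a flexible linker and mScarlet in frame, replacing the native stop and ending with its own. Add 35 to 50 bp arms using 5'-biotinylated primers, which reduce concatemers, and silently disrupt the guide site. Treat with DpnI and column purify. Use P2A instead of the linker if you only need a reporter or the fusion impairs function.
- Inject 1 nl into the cell at the early one-cell stage, starting with about 300 ng/µl Cas9, a slight molar excess of guide and 10 to 30 ng/µl donor. Preassemble the RNP for five minutes at 37°C. Aim for 300 to 500 embryos, lowering the donor if over half die or deform.
- Screen at two to three days, when even a few red heart cells count. Check junctions by PCR in several embryos before committing tank space, then raise 30 to 50 positives if you can. A weakly expressed gene may be invisible, in which case raise siblings from PCR-positive clutches.
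- Outcross at about three months and screen 100 to 200 embryos per adult, since transmission is often only a few percent.
- Verify positive F1s by sequencing both junctions and a product spanning the whole insert, using primers outside the arms. Check for extra copies by qPCR or ddPCR.

A fish transmitting that clean allele is your founder. Keep two if possible, and establish lines from individually sequenced F1s, because one founder can transmit several alleles. Check heart function in F2 homozygotes.

If no guide cuts well near the stop, target the last intron with a donor carrying a splice acceptor and the tagged final exon, where junction indels are usually harmless.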